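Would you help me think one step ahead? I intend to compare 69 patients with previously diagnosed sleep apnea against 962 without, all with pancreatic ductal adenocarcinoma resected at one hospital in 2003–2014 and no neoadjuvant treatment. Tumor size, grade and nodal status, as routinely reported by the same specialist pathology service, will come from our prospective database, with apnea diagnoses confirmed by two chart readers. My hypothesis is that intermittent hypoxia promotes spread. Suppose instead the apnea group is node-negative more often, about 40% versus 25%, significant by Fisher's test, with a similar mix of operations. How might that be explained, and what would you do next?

That result would count against your hypothesis in resected patients, and I would first suspect earlier detection or surgical selection. Next, fit a logistic model of nodal status on apnea, age, sex, BMI, diabetes, smoking and year, then compare tumor size, presentation and survival.

People with diagnosed apnea see doctors more often, so their cancers may be found sooner. Smaller or more often incidental tumors would support that. Surgeons may also operate on patients with comorbidities only when the disease looks favorable, which resection rates among all referrals would help reveal.

Missed nodal metastases are an unlikely explanation. A 15-point gap would require substantially fewer nodes examined in the apnea group, and both groups share a hospital, a pathology service and a similar mix of operations.

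The difference amounts to roughly 28 node-negative patients where 17 were expected, so its size is imprecise. If it survives adjustment and replicates elsewhere, a biological effect on lymphatic spread becomes worth pursuing, starting with its relation to overnight desaturation and CPAP use.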